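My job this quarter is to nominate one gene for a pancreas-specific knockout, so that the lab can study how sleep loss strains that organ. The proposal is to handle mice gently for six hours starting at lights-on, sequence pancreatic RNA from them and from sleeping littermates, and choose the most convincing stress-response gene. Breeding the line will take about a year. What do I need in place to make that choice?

The whole year depends on whether my gene responds to lost sleep or to something that comes with it. Taking food away can reverse a pancreatic stress marker's response to deprivation, so the top hit against freely fed sleepers could easily be a feeding gene.

I can't predict which way our mice will go, because labs differ for reasons that remain unclear. Intake can more than double. Mice can also eat hardly any extra and come out about 5% light, as seen in one lab's young C57BL/6J males housed alone at 23 °C. They probably burn energy they don't replace, though much of that weight might be water and gut contents.

So the pilot comes first. Four days ahead, one day ahead and on the day itself, I'll measure what both groups eat over the six hours, accounting for crumbs, and then weigh them. I'll judge each mouse against its own baseline average and the sleepers. That tells me whether there's a possible confound, though not why. If nothing moves, free chow is fine.

If they overeat, I'll pull food from both groups for the full period, leave water and compare weights again. Identical intake could still hide an energy shortfall.

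If they get lighter, I'll try two undisturbed groups, one fed and one fasted across the same window, with the start adjusted to match the loss. I'll need sleep recordings, since hungry mice may stay awake. My fallback is another deprived group given palatable food, with sleepers on the same diet, to see whether weight holds. Neither is a proven way to disentangle sleep and energy.

Every pancreas comes out at hour six, before any rebound meal. I'll set aside genes that fasting moves similarly, note that handling stress could still drive the others, and nominate the strongest candidate that survives whichever controls the pilot calls for.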